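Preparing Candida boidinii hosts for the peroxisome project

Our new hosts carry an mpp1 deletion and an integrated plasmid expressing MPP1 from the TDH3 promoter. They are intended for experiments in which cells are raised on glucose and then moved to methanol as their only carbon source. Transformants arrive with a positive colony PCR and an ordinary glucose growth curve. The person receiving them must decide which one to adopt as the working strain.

Choose by copy number and performance on methanol. Native MPP1 is sharply induced there, while TDH3-driven supply can decline. Expect no growth with one copy, and possibly only slow growth with three. Glucose growth cannot reveal this shortage.

1. Obtain verified one-, two-, and three-copy strains, and complement the deletion with native-promoter MPP1 as the control. Its induced expression is the level the cassettes must replace.
2. Collect RNA before the shift and every hour for four hours. Quantify MPP1, alcohol oxidase, dihydroxyacetone synthase (DAS), and FLD1 relative to ACT1. Use the glucose-grown control as everyone's calibrator to preserve differences between strains. Complete the series, because an early lead can disappear.
3. Sample again after two to three hours at 0, 0.01, 0.1, and 1% methanol. Native alcohol oxidase and DAS transcripts are highest around 0.1%, and recovered growth does not imply recovery of this pattern.
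4. Run growth curves over several days. Pilot each strain first, since slow cultures need later samples.
5. Assay supernatant formaldehyde at those times. Combine equal volumes of sample and Nash reagent, hold at 30°C for 30 minutes, and read at 410 nm. Dilute to fit standards of 0.04–0.2 mM. Alcohol oxidase produces formaldehyde and DAS removes it, so a passing peak is normal and a lingering one suggests imbalance. No formaldehyde and no growth suggest little methanol oxidation.
6. Adopt the fewest copies that reproduce control growth and clearance. More is not automatically safer, because excess Mpp1 can lower target expression and raise formaldehyde. If none qualifies, or the project needs a normal response to methanol concentration, use the native promoter.

These expectations rest on a few strains in batch culture, so confirm them in ours. Formaldehyde toxicity may explain the slow growth, but this is unproven.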